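Sugar surfactants carry bulky heads, which sit where oil meets water. The usual neutron scattering model gives those heads no layer of their own. That is probably why it can fit nicely while making the interface too sharp and its area too large.

Now take microbes processing nitrogen in labelled water. Their fitted preferences among oxygen isotopes should be constant, but can shift with the amount of label, probably by soaking up overlooked oxygen exchange. Each model buys agreement by distorting a parameter.

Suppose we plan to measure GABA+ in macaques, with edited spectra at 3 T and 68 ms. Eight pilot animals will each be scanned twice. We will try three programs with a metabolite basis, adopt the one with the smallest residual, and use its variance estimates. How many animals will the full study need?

Notice that we are rewarding an incomplete model for leaving nothing over. That favours whichever version best disguises its omissions. In human spectra, the equivalents of the missing layer and exchange are macromolecules and a feature at 3.2 ppm. A broadened GABA component probably swallows both, and tracks individuals worse. If macaques behave likewise, our sample size would rest on the wrong signal's variance.

So first overlay each program's components on the mean spectrum. Prefer a fit whose GABA stays off 3.2 ppm and whose baseline doesn't rise beneath 3.0 ppm, even with larger residuals. Eight animals are too few for a grey matter benchmark, so choose by those shapes, and then calculate numbers from that fit.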